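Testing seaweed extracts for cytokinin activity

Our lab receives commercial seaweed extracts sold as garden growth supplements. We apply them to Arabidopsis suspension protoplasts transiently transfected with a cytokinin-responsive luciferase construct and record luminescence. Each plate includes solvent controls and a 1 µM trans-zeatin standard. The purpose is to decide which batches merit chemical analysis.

1. Transfect early and assay that day. By morning, reporter background can make active extracts appear inert, although the cells' own genes still respond.
2. Add 200 µM D-luciferin six hours after washing and read for an hour, to establish that wells match.
3. Dose at hour seven and resume immediately, because responses can peak quickly.
4. Compare sample and solvent curve areas by ratio and subtraction, since background compresses ratios.
5. Recheck neighboring rest times using the standard and an extract, because this timing is unproven for extracts.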